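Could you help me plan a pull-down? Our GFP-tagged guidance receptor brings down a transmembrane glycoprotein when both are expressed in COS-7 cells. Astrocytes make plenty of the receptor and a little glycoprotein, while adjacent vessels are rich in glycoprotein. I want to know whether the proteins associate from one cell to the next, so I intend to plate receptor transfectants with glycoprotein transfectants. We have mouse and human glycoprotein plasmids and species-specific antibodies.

A band in this experiment arises when receptor captures glycoprotein across a contact and holds it through extraction. The capturing unit might be receptor already paired with glycoprotein in its own membrane. Astrocytes could build that unit, whereas receptor-only transfectants might give you a consistent false negative. Support for this behaviour is limited, so test it directly.

Check COS-7 for endogenous glycoprotein, then prepare four cultures.

1. Mix cells expressing receptor plus mouse glycoprotein with human-glycoprotein cells. This is the essential addition.
2. Mix receptor-only cells with human-glycoprotein cells.
3. Mix mouse-glycoprotein cells with human-glycoprotein cells.
4. Mix cells expressing receptor plus mouse glycoprotein with empty-vector cells.

Keep expression comparable, combine the populations about 24 hours after transfection, and allow 48 hours together. Also grow the first culture's populations apart and pool their lysates.

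Precipitate GFP and divide the human glycoprotein signal by recovered receptor. A positive must exceed culture 4 and the pooled lysates, with culture 3 clean. Signal only in culture 1 supports a complex between cells that needs glycoprotein on the receptor's side, although it does not prove direct binding.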